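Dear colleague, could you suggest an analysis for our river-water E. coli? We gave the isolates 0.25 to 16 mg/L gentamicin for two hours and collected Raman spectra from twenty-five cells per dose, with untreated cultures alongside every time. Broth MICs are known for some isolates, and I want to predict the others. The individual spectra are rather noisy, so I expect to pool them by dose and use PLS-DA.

Pooling could erase your signal. Around the MIC, gentamicin can produce mirror-image spectral changes in different cells, with unchanged cells between them. Those changes offset each other, and PLS-DA, being linear, cannot capture both extremes.

Express every cell as its difference from that isolate's control mean for the day. Using known susceptible isolates, teach a radial-kernel support vector machine to recognise untreated versus inhibited cells. Give each new cell one vote, and estimate the MIC where "inhibited" first wins. Generality is uncertain, so compare this with pooling on withheld days and isolates.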